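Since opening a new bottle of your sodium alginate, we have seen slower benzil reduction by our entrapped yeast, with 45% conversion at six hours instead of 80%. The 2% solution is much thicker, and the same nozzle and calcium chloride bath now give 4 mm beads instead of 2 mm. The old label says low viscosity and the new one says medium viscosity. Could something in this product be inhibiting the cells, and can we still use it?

Inhibition is very unlikely, and you can still use this bottle. The medium viscosity grade has longer chains and makes a thicker solution, which in your setup has doubled the bead diameter. That halves the surface area per gram and doubles the distance to the centre, so poorly soluble benzil reaches fewer of the cells. This could readily account for the drop from 80% to 45%.

To get back to 2 mm, lower the final alginate concentration to about 1.2 to 1.5%, keeping the same amount of yeast per millilitre. This grade normally still forms sound beads in that range. If they remain too large, use a finer nozzle and a slower feed, or run a gentle air stream down past the tip to detach the drops earlier. Keep your usual calcium chloride bath and curing time. If the beads form tails, raise the nozzle so that the drops have time to round off. You can save cells by finding approximate settings with plain alginate, left overnight to hydrate fully.

For a quick check, cut some 4 mm beads into roughly 2 mm pieces and run them beside an equal weight of intact ones. Faster conversion with the pieces confirms a diffusion limit. Include free cells from the same culture at the same biomass, because a weak yeast batch could have coincided with the new bottle. If those are also sluggish, repeat with fresh yeast.

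Beads you have already made are usable with a longer reaction time. If you need to keep your established procedure unchanged, the low viscosity grade is the one to reorder. Should 2 mm beads still lag with healthy cells, send us both lot numbers and your comparison results so that we can look into the material.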